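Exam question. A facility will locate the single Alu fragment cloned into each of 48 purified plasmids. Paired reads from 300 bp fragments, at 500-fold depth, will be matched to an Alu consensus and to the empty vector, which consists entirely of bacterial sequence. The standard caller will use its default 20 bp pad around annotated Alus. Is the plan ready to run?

Model answer. Coverage is no obstacle at 500-fold. The plan does pair a similarity search with a narrow mask, which can let resident copies of a target, or its relatives, masquerade as additions.

In human DNA, this requires excluding candidates within 200 bp of 7SL RNA annotations, and pair-only calls within a fragment length of reference Alus, although long split reads are spared the latter.

Both artifacts need Alu-like sequence already present in the reference. This vector contains neither Alu nor 7SL, so pairs linking it to the consensus point to the cloned fragment. The plan is ready, and the facility should run it with the default settings.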